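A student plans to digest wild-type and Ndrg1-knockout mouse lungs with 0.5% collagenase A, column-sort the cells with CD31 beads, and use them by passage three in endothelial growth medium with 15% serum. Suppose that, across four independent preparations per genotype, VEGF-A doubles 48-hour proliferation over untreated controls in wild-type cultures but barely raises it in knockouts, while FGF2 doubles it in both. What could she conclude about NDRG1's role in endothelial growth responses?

Let's follow the endothelial cells from lung to final count. Collagenase releases them alongside fibroblasts, pericytes and leukocytes, leaving some behind in undigested tissue. Any receptors clipped during digestion will be replaced long before the assay. On the column, we lose weakly labelled cells and retain mostly endothelium, plus some CD31-positive leukocytes and mesenchymal passengers. The leukocytes largely disappear with passaging, but fibroblasts can expand in 15% serum, and our final number counts them too.

That matters because fibroblasts respond to FGF2 and barely to VEGF-A. How much contamination would we need? Roughly, turning a doubling into a 10% rise requires knockout cultures with only a tenth of the wild-type endothelial fraction. That could happen in one bad preparation, but near-total takeover in all four knockouts, sparing the wild types, is unlikely and should be visible. VE-cadherin staining at the assay passage would confirm their identity.

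Next, the cells might become senescent, or grow so fast in serum that we cannot see further stimulation. But FGF2 still doubles their proliferation, so they have both the capacity and the room to respond.

We can therefore conclude that NDRG1 is needed for a normal proliferative response to VEGF-A in cultured mouse lung endothelial cells, while being dispensable for the FGF2 response under these conditions. We haven't yet located the defect, which could involve VEGFR2 abundance or downstream signalling. Measuring VEGFR2 and VEGF-induced PLCγ1 and ERK phosphorylation, then restoring NDRG1, would be the natural next steps.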